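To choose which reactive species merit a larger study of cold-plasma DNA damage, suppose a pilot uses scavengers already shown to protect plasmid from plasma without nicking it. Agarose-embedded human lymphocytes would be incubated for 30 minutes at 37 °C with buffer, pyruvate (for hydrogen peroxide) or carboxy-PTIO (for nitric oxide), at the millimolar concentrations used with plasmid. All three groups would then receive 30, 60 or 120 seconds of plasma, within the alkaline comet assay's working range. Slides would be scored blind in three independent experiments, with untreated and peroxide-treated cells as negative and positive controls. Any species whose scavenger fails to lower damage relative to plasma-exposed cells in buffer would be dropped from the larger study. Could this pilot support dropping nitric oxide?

Dropping nitric oxide requires that unchanged damage with carboxy-PTIO mean that nitric oxide contributed little. The scavenger must therefore last through the exposure and add no damage of its own.

Cells can reduce carboxy-PTIO, so depletion comes first. An illustrative 100 µL at 1 mM contains 100 nmol, whereas ten thousand lymphocytes hold only tens of picomoles of reductant. Even with substantial turnover, the scavenger should remain in excess. Exhaustion by plasma is also unlikely at exposures comparable to those in which it protected plasmid. Saturation of the comet signal is excluded by the stated working range.

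That same excess, however, means that the cells spend 30 minutes with a redox-active radical that outnumbers their antioxidants by thousands to one. It could disturb metabolism, weaken defences or provoke breaks through cellular nucleases and repair enzymes, although results differ across cells and assays, with some showing no harm. Plasmid has none of this machinery, so the absence of nicking does not establish harmlessness in lymphocytes.

Suppose plasma produces 30% tail DNA, removing nitric oxide subtracts ten points, and the scavenger adds ten. The result is still 30%, although nitric oxide caused a third of the damage. Neither untreated nor peroxide-treated cells would reveal this, and blind replication would simply reproduce it.

A scavenger-only group would expose such added damage. It would not exclude sensitisation to plasma, or injury from the nitrogen dioxide that carboxy-PTIO makes from nitric oxide, so even a controlled null would need cautious interpretation.

As designed, the pilot cannot support dropping nitric oxide. It should be run with matched scavenger-only groups receiving no plasma, and a failure of carboxy-PTIO to protect should leave nitric oxide in the larger study as unresolved.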